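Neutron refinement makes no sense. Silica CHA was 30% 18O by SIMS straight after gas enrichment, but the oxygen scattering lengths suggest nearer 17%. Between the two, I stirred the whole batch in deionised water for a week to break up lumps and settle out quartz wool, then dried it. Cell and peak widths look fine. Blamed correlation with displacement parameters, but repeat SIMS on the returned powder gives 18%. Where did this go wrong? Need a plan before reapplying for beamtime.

The week in water almost certainly washed out your label. Even in hydrophobic silica CHA with few silanols, a little water enters and Si-O-Si bonds break and re-form at room temperature, so cell and peak widths can look fine. Your drop means about 40% exchange, plausible for a week's stirring. SIMS and neutrons now agree, although 18O neutron contrast is weak, so trust SIMS more.

1. Confirm by stirring a little freshly enriched powder in water for a week and drying as before, with SIMS before and after. Check an unsoaked portion at depth too, in case the 30% was only a surface value.
2. Check the returned batch by 29Si NMR, since stirring can create silanols. Re-enrich under your original conditions, doing any wet cleanup first.
3. Afterwards, break up lumps and remove wool by dry sieving, then store it sealed under dry argon.
4. Reapply with that control and a simulation showing adequate contrast. Repeat SIMS just before shipping, and fix the overall enrichment in the refinement.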